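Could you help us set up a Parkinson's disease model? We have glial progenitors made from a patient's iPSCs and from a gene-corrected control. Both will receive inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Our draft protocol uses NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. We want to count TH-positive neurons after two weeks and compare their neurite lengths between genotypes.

Change the medium before committing the patient cells. Your draft borrows chemistry that helps fibroblasts convert but holds back TH induction in glial progenitors. A simpler medium can give you roughly ten times as many TH cells to trace.

Begin doxycycline at 2 µg/mL one day after transduction, still in glial medium, and include it in every feed. From day 3, use Neurobasal plus B27, with GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM). Drop all five additives in your draft. Replace the base as well, because NDiff227 serves these cells poorly even without them.

This advice rests on few replicates, and your lines may differ. Pilot each genotype in both bases with all additives, all but CHIR99021, and none, using independent batches. Pick one shared medium from day 14 TH counts per well and the TH share of TAU-positive cells, since TAU alone will hide the difference.

Verify identity with DDC and evoked dopamine release, and track surviving, dividing glia with GFAP and Ki67. Treat the neurites you measure as those of immature neurons.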